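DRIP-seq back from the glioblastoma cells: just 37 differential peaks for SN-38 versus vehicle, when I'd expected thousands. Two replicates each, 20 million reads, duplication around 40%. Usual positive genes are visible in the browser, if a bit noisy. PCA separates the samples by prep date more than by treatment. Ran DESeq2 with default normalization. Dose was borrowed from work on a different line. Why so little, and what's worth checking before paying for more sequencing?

Most likely the experiment is underpowered, with prep variation hiding the treatment effect. Two noisy replicates with roughly 12 million nonduplicate reads each will reveal only large changes, and deeper sequencing of those libraries won't remove the batch effect.

Check the design first. If each prep date included both vehicle and drug, rerun DESeq2 with date as a term alongside treatment, using a consensus peak set with the weakest peaks removed. Then plot the fold changes from one date against the other. Agreement suggests a real effect that needs more replicates.

Normalization is the next suspect. The default assumes most regions don't change, so a widespread rise gets scaled away. Try size factors from large background bins, and compare the fraction of reads in peaks within each pair. This is only suggestive, since IP efficiency also shifts that fraction. Examine promoters and long, expressed gene bodies separately too, because Top1 inhibition can produce both gains and losses.

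Also check whether the cells went straight from drug into SDS. That turns trapped Top1 into permanent nicks, which probably let induced hybrids unwind during extraction, a loss no spike-in will reveal. If so, compare immediate lysis with a PBS rinse and 15 minutes in warm drug-free medium to allow resealing. If DRIP-qPCR gains are larger after recovery, use that interval for every sample.

Another possibility is that the dose or timing doesn't suit these cells, particularly if they express the efflux pump ABCG2. Try fresh SN-38 at 0.1, 1 and 5 µM for 10, 30 and 120 minutes. Confirm activity by γH2AX staining at the later times, and run DRIP-qPCR at a few positive genes, some of your 37 hits and two negative regions, with RNase H controls. A broad rise in percent input at your original condition points to normalization, while a rise only at other doses or times points to dosing. If positives are less than about tenfold above negatives, improve the prep first.

I'd pay for sequencing once qPCR shows a reproducible change. Use four fresh replicates, process each treated sample alongside its vehicle, and aim for 40 million reads. Add a fixed proportion of Drosophila cells before lysis so a global shift is measurable, and pool parallel IPs to reduce PCR cycles and duplication.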